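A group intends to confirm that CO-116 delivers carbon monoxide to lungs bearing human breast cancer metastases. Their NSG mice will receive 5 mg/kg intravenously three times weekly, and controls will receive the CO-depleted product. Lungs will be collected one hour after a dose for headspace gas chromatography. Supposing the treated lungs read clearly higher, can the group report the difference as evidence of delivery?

Start with what makes up a reading. Assume that the contributions add, and that the body's own CO and the assay background average the same in both groups. Then:

Control mean = native CO + background.

Treated mean = native CO + background + added CO remaining at one hour.

Subtraction leaves the added CO. With n mice per group and standard deviation s, its standard error is s×√(2/n), so the comparison is informative when the addition stands well clear of that error.

This can fail in immunocompetent C57BL/6 mice with EO771.lmb metastases. There, an effective dose can leave lung CO apparently unchanged, probably because variation in native CO hides a small addition, and demanding a rise could discard a useful dose.

This group, however, has NSG mice with human tumors, in which this regimen does raise lung CO at one hour. They needn't know whether immunity or some other difference between the models accounts for that. They should subtract the control mean as usual, give the confidence interval, and report the rise as evidence of delivery.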